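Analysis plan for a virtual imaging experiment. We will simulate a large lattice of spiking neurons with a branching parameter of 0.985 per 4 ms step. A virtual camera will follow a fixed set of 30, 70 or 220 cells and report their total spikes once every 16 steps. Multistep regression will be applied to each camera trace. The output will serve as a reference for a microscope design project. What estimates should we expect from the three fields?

Refit m on repeated random subsets of several sizes, and expect the average to rise with cell count. Although multistep regression is usually trusted to tolerate subsampling, summing spikes from a small, fixed set of lattice neurons into slow frames pushes its estimate below the truth.

The correct target is the value per frame, which is 0.985 raised to the power 16, or about 0.79. The bias is almost negligible when m per frame is extremely close to 1, but our network does not qualify, however near-critical it looks per step. In a lattice near 0.8 per frame, underestimation is severe only below roughly 100 neurons. We therefore expect low readings from 30 and 70 cells and a nearly correct one from 220.

We will hold each subset fixed throughout its trace, average the fits at each size, and plot them against count with the target marked. The count at which this curve flattens applies to the simulation, and real recordings will need their own curves. Our reference value will come from the flat portion, using all cells in that field.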